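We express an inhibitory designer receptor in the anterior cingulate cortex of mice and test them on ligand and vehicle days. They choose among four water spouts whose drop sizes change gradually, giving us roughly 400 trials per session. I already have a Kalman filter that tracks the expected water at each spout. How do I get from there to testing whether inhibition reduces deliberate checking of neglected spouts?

Your main job is to separate checking from habit. Recently used spouts are also the best known, so a mouse that keeps returning looks averse to uncertainty. The customary last-choice bonus removes just one trial of this. If inhibition loosens older habits, a true drop in checking could disappear from your estimate.

Give each spout a habit score H, initially zero each day. After every trial, multiply all scores by 1 − α and add α to the chosen spout, fitting α between 0 and 1.

Score neglect, U, as how many different spouts the mouse has used since it last used this one. That simple tally can rival your filter's uncertainty.

Then apply a softmax to β(μ + φU + ρH), with μ from your filter. Fit hierarchical ligand shifts on β, φ, ρ and logit α. Keep both of the last two, since habits may weaken or shorten. Your answer is the shift in φ.

Support for this masking is still slim, so cross-validate against the last-choice and Kalman-uncertainty versions, and make sure simulated mice with only altered habits show no φ shift.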